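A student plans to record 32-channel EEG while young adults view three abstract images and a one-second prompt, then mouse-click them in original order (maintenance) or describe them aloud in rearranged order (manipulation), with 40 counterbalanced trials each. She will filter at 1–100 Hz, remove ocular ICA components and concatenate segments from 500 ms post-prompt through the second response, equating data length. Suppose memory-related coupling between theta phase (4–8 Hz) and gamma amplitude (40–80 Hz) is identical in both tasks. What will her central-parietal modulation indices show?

Over the course of a trial, the participant views the images, reads the prompt and prepares an answer. From there her experience diverges. In maintenance she sits nearly still and moves a mouse. In manipulation she moves her jaw, tongue and lips for seconds while describing abstract shapes. Because the segments run through the second response, much of the recording captures a person speaking or clicking, rather than quietly remembering.

The main risk is that speech supplies both ingredients of coupling. Cranial muscles produce broadband activity covering 40–80 Hz, in bursts that follow syllables at roughly four to six per second. Tongue and jaw movements generate slow potentials at that same rhythm. Gamma amplitude therefore becomes locked to theta phase without any contribution from memory.

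Central-parietal electrodes are relatively far from these muscles, but scalp gamma is so weak that even attenuated muscle activity can match or exceed it, and the reference can introduce more. The filter passes these signals, ocular ICA leaves most of them, and equal data lengths do nothing to balance them. Sustained muscle noise could instead dilute coupling, but rhythmic articulation makes inflation likelier.

Her indices will probably be higher for manipulation despite identical memory coupling, mimicking a cognitive effect. She should use the same mouse response in both tasks and analyse a silent delay of several seconds before a response cue. Jaw EMG and a speech-only condition would show the size of the artefact.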